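Dear student,

Push a system hard enough and a weakened version performs as well as a sound one. Mice given the human appetite receptor MC4R are less sensitive to its natural activator, yet a customary dose curbs their eating normally, since it produces the maximum response anyway. Their deficit appears near the lowest dose that works in ordinary littermates.

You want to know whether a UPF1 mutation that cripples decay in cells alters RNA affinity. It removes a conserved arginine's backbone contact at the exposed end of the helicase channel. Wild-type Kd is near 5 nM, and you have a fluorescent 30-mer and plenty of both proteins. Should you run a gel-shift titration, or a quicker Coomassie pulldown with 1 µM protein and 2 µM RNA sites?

Your second option rests on one overwhelming input, which flattens differences in sensitivity. The RNA is your injected dose and the band your feeding response. With a Kd of 50 nM, the mutant would still be 95% bound before washing, so you could overlook a tenfold loss.

Neither conservation nor the phenotype promises a faint band. Removing one contact from a long, tight channel can leave recovery almost normal, probably because the others compensate and concentrations dwarf Kd. Not every lab finds this, so check by choosing the gel shift. Keep RNA well below 5 nM, raise protein in threefold steps from 0.3 nM to about 2 µM, and compare the midpoints.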